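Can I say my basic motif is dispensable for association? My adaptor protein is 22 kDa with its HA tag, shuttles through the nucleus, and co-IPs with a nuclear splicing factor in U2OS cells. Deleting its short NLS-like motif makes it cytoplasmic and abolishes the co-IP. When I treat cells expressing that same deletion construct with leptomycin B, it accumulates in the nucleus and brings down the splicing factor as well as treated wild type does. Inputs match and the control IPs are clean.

Yes, that is the right reading. The time to doubt a localization rescue is when it was achieved by fusing another NLS to the deletion mutant. That supplies a new basic stretch, which might take the missing motif's place in binding even from a distant site. You would then need point mutations in the native motif that spare import.

Your rescue uses the same deletion construct, with no sequence added. Leptomycin B blocks CRM1-dependent export, and a protein this small can enter the nucleus by diffusion. The molecule that recovers the splicing factor thus has neither the motif nor an introduced replacement for it. You don't need more mutants to support your claim.

Go ahead and report that the motif promotes nuclear accumulation and is not required for association once the adaptor is nuclear. Show the images and co-IPs for both constructs, with and without drug, together with your inputs and controls. As with any co-IP, describe the result as association under these conditions, since it does not measure affinity or demonstrate direct contact.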